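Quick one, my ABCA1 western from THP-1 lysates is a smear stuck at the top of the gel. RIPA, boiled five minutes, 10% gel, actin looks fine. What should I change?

Stop boiling the samples. ABCA1 is a large membrane protein that aggregates when heated and then barely enters the gel, while actin is unaffected. The aggregation is essentially irreversible, so start from unboiled lysate.

1. Lyse in cold RIPA with protease inhibitors for 30 minutes, shear briefly if viscous, and spin at about 14,000 g for ten minutes at 4°C.
2. Add sample buffer to a final 2% SDS and 50 to 100 mM fresh DTT. Leave it at room temperature for 20 to 30 minutes, or at 37°C for 15, and load 20 to 40 µg.
3. Switch to a 6% or 3 to 8% Tris-acetate gel, since ABCA1 runs at around 250 kDa and moves very little in 10%. Actin may run off a 6% gel, so use vinculin as the loading control.
4. Wet transfer to 0.45 µm PVDF overnight at about 30 V in the cold, with 10% methanol and 0.02 to 0.05% SDS.

Run boiled and unboiled portions of one lysate side by side to confirm the cause. A somewhat broad band or doublet is normal. If the unboiled lane still smears, halve the load and include 4 to 8 M urea in the sample buffer, without heating.

Undifferentiated THP-1 cells express little ABCA1, so include PMA-differentiated cells treated overnight with 1 µM T0901317 as a positive control.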